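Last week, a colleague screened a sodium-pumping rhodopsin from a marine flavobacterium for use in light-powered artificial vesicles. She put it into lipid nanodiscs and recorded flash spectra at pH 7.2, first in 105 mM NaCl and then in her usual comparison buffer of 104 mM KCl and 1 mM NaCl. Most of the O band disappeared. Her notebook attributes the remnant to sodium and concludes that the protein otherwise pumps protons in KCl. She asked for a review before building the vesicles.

Neither conclusion follows yet, chiefly because the comparison buffer introduces a possible substrate. The related pump KR2 moves potassium weakly, and around 100 mM produces a small O band where 1 mM sodium alone gives hardly any at neutral pH.

She should run the same nanodiscs in 1 mM NaCl plus 104 mM N-methyl-D-glucamine chloride, whose cation is not pumped. With pH, ionic strength and sodium matched, any additional O in KCl points to potassium. A graded potassium series at constant sodium would test that assignment.

The loss of O also cannot establish proton pumping, because the band can grow or fade while transport barely changes. She should record whole-cell currents with each cation supplied internally, then vary internal pH from 6 to 9 at low sodium, alongside a known proton pump. A stationary current that ignores pH would weigh against protons, although uptake with very high affinity would remain possible.

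Results vary among groups even for KR2, so she needs these checks on her own protein before choosing what to put in the vesicles.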